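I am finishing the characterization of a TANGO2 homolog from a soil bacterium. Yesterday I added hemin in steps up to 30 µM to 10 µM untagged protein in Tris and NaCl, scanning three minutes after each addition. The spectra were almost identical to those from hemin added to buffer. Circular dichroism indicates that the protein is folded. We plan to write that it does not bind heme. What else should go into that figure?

The figure needs a six-hour time course with and without reductant before it can support that sentence. All your titration points shared a short exposure to ferric hemin. A protein of this family can remain without a clear Soret peak for over four hours that way, yet develop a bigger one sooner with DTT. This is based largely on one homolog, so test yours directly.

Tomorrow morning, set up 10 µM protein plus 10 µM fresh hemin in two tubes, and include 5 mM fresh DTT in one. Start hemin-only and protein-only controls for both at once, because DTT can degrade heme as it stands. Store them away from light at 20 °C. Collect 300–600 nm spectra straight away, at half an hour, and each hour thereafter, subtracting the buffer-corrected controls.

If absorbance builds near 412 nm, redo the titration in individual tubes under the better condition, waiting until the plateau. If you cannot repeat the work, write that no peak appeared under your conditions and that slow or reductant-dependent binding remains untested.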